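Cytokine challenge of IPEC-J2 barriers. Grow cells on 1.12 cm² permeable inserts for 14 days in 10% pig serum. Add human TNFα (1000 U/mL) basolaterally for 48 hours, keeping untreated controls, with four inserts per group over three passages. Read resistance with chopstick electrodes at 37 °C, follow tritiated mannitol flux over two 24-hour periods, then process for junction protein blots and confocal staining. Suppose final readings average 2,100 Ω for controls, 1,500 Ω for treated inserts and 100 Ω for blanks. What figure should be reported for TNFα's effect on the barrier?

Subtract the blank and multiply by the membrane area. Controls give (2,100 − 100) × 1.12 = 2,240 Ω·cm², and treated inserts give (1,500 − 100) × 1.12 = 1,568 Ω·cm². On that reading, TNFα lowers transepithelial resistance by 30%.

TNFα can trigger apoptosis, so the drop might seem to reflect holes left by dying cells. However, 1000 U/mL is roughly tens of nanograms per millilitre, an ordinary dose for barrier work, and mature epithelial monolayers in serum generally tolerate it without a sensitising agent. They also extrude occasional dying cells and seal beneath them. The readings fit this picture. Bare filter conducts so well that exposing even a few percent of it would remove most of the resistance, whereas the treated layers remain tight at over 1,500 Ω·cm². Widespread cell loss is therefore ruled out, and any contribution from scattered dying cells is still part of TNFα's effect on the barrier. The planned confocal images will show the continuity of the sheet, while the blots and mannitol flux will help describe the leak.

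The straightforward figure holds. Report a 30% fall in resistance after 48 hours, from 2,240 to about 1,570 Ω·cm², or 70% of control, with variation calculated across the three passages and mannitol flux given separately for each 24-hour period.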